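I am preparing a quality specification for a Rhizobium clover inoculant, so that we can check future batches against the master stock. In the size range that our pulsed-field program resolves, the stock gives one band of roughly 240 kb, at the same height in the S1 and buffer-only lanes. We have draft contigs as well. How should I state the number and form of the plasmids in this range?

Specify "at least one" for now. An additional circle of around 240 kb could be trapped in the buffer-only well and run on top of your band after S1, leaving the pattern unchanged.

Design a specific Southern probe for every candidate replicon, and transfer both lanes together with their wells. A trapped circle's signal will shift from the well to the band upon treatment.

Do not assume linearity either, since rhizobial circles can band untreated. Choose a single cutter with a site distant from any predicted ends. A circle yields one full-length fragment, while a linear plasmid yields two smaller ones.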